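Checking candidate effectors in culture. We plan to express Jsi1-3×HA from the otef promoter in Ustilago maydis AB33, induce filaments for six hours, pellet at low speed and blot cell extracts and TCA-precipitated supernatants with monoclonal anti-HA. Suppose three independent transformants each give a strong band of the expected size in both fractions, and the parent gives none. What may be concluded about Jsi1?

Your assay relies on cells staying intact and separating cleanly from the medium, as walled yeast cells do. AB33 filaments should meet that requirement reasonably well. After six hours they are young and strongly walled, and the empty sections they leave behind are sealed off by septa as the cytoplasm moves forward. Low-speed pelleting is unlikely to rupture them, though you should draw off the supernatant carefully because filaments can pack loosely.

Leakage is still the alternative to weigh. With comparable culture equivalents loaded, a strong supernatant band would require extensive lysis, which is implausible here. If TCA precipitation gives you a hundredfold excess of medium, roughly 1% lysis could matter, so record that ratio and reprobe for actin or tubulin to confirm. For a candidate effector in healthy cultures, I would expect export to dominate. The cellular band fits protein still in transit, and the blank parent supports antibody specificity.

You can reasonably conclude that Jsi1-3×HA is expressed and most likely secreted, largely intact, by AB33 filaments in culture. Because otef drives expression artificially, this does not establish secretion during infection, entry into plant cells or a role in virulence.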